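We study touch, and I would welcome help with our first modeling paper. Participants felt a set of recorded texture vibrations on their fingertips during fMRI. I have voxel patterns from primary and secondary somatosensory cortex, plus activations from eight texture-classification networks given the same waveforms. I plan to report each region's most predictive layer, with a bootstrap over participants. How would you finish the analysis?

A narrow bootstrap interval could make a layer look settled when it depends on your metric. Regression can drop features irrelevant to cortex, but representational similarity analysis, which matches pairwise stimulus dissimilarities, retains them.

Select layers both ways. Across network-region pairs, correlate relative depths between methods, then between participant halves for each method. If the halves agree closely and the methods don't, a larger sample is unlikely to reconcile them. The evidence comes from hearing, so this comparison is your check for touch. Conclude only what both methods show, which might be just that one region lies deeper.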